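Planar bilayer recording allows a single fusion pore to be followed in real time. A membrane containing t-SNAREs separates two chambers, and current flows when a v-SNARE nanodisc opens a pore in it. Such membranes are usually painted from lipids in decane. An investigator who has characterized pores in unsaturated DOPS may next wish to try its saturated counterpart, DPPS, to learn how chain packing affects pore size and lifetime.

Solubility determines the preparation. Painting is suitable when every component dissolves in decane, but DPPS dissolves poorly, so membranes may fail or be depleted of it. Replacing it with DOPS sacrifices the property under investigation.

The remedy is to supply lipid and solvent separately. Prepare 80:20 DOPC:DPPS at 30 mM in pure water, and combine 5 µL with 1 µL of t-SNARE liposomes. Dry this over the horizontal aperture for 60 minutes under vacuum. Mount the cup, fill it with buffer, and press on its top to expel the lipid plug. Fill the outer chamber, then reseal the opening with a brush dipped in pure decane. Confirm thinning by capacitance and wash away loose material before introducing nanodiscs. Make all comparison membranes in the same way.

Experience with this procedure is limited, and other lipids and proteins require validation. Even a tight seal does not establish DPPS content. As a practical test, calcium should stabilize synaptotagmin-7 pores in DPPS, whereas synaptotagmin-1 should respond only in the DOPS control.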